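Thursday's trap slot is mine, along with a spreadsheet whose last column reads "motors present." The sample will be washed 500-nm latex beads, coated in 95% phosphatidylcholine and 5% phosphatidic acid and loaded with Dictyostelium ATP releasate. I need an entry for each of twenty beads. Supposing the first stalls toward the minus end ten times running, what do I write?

I can only write that dynein is active, because ten stalls in one placement are one trial. These beads usually keep their direction while in place, yet about a quarter go the other way after one release and return.

So I need to lift the bead off the microtubule and coverslip, kill the trap briefly, recapture it, and record on the same polarity-labeled microtubule a few seconds later. An unchanged direction still leaves room for both motors. On Thursday I'll enter "both" for reversers, give the others extra placements, and enter their direction and placement count.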